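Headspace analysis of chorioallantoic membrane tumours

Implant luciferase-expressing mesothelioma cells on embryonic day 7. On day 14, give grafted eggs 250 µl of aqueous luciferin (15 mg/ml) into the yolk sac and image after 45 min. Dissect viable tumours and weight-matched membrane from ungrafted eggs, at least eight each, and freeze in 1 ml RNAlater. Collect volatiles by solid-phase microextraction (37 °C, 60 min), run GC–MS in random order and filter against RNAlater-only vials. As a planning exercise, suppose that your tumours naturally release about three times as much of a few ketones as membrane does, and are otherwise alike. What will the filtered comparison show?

The comparison should show those few ketones at roughly three times the membrane level, with the other features near a ratio of one. Filtering against RNAlater-only vials removes compounds from the preservative, vial and fibre, while ketones clearly above that background remain. With at least eight samples per group, a threefold difference should be detectable at ordinary levels of variation.

Only the grafted eggs receive luciferin, so it is reasonable to ask whether it could add a signature of its own. To do so, it would have to enter the headspace, yield volatile products or appreciably shift metabolism within 45 minutes. The dose is 3.75 mg, or roughly 75 µg per gram if spread through a 50 g egg, so a tumour of around 10 mg would hold something like a microgram. Luciferin is a polar, involatile salt at tissue pH and will stay in the liquid at 37 °C. Its light-producing reaction gives oxyluciferin, AMP, pyrophosphate and carbon dioxide, none of which would appear as a volatile ketone, and it consumes very little of the cells' ATP. The vehicle is aqueous, so there is no organic solvent to carry over either.

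Matching tissue weights and randomising the run order keep sample size and instrument drift from favouring either group. You can read the raised ketones as a real difference between tumour and membrane.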